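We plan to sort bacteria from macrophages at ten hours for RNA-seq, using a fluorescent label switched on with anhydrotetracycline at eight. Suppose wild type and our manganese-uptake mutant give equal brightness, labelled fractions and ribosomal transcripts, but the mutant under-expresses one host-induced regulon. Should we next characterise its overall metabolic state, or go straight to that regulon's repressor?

This resembles cases where a level gets mistaken for a rate. A receptor can be scarce on immune cells in tumours despite a drug that blocks its shedding, probably because its production and internalisation also shift. In uptake mutants, normal ribosomal transcript levels can conceal a shutdown that makes every missed induction look like specific repression.

But that requires cells that cannot switch genes on at harvest. Your sorting label is an unrelated gene, induced inside the host during the final two hours, and the mutant would be making it as well as wild type does.

Go to the repressor. Delete it in both backgrounds and measure a target transcript in culture and in macrophages. If the double mutant is derepressed in culture but remains low in the host, that repressor isn't responsible.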